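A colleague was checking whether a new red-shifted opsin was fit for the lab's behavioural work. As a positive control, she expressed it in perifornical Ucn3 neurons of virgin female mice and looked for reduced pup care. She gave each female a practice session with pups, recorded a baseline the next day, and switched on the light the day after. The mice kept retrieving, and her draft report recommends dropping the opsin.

This test cannot condemn the opsin. A single unstimulated first meeting with pups can establish parenting that Ucn3 activation no longer overrides, so a working tool could give the same outcome. Repeat with fresh, pup-naive females, habituated only to the room and tether. Run five-minute tests with light ON, OFF, then ON, a day apart, alongside identically illuminated fluorophore controls. Test the group-by-session interaction, expecting controls to improve and opsin females to decline mainly in session three. Evidence for this order effect is limited, so also confirm activation directly by recording.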